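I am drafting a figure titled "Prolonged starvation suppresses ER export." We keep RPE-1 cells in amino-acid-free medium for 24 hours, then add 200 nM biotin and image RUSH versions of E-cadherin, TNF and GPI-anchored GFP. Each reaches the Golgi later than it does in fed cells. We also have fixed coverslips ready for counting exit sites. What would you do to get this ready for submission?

Hold the title until you have tested it without biotin. Your three reporters leave the same kind of hook, so slower unhooking would delay them all. After a day of starvation, other export assays can look normal while RUSH still lags.

Your priority is two additional readouts. First, release a self-aggregating FKBP cargo with 50 µM of the ligand SLF, diluted in the cells' own medium. Follow its arrival each minute, using a Golgi marker because starvation fragments the organelle. Fit the normalised rise to 1 − exp(−kt) and compare half-times, ln(2)/k. Second, SNAP-tag native ERGIC-53, which moves without any trigger. Film it every few seconds under inclined illumination and compare how steeply new peripheral spots brighten.

Run these and RUSH in fed, 2-hour and 24-hour starved cells. The short starvation checks that each assay can detect slowing. Keep your title only if all three are slow at 24 hours.

Your biotin dose is low, so try raising it until the kinetics plateau in each condition, although this diagnostic is untested. Exit-site counts cannot confirm the claim, since they can fall while transport recovers.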